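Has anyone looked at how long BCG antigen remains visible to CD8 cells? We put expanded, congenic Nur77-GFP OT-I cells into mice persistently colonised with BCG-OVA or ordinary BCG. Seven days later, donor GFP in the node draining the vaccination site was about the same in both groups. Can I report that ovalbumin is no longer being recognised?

Not yet, because expanded cells can end the week with indistinguishable GFP even when antigen has made extensive division several times more common. The evidence comes from one Toxoplasma model, so test it with BCG. Stain with CellTrace Violet right before transfer, gate donors congenically, and calculate what percentage have become as dim as unstained host CD8 cells. A reproducibly higher percentage with BCG-OVA than with time-matched ordinary BCG indicates recognition. Keep that control group, since remote nodes can be equally positive even where microbial DNA is barely detectable.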